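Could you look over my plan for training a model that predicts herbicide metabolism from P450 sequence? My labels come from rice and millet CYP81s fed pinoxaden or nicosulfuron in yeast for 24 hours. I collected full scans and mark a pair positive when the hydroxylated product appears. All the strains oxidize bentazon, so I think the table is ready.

Revisit your negatives before training. For pinoxaden, expect the carboxylic acid ([M+H]+ 347.160, after ester hydrolysis). Day-long cultures can oxidize away all detectable alcohol despite yeast's reductases. The evidence is narrow, so check your scans for small acid peaks above empty-vector background and confirm them by fragmentation.

Then retest the remaining negatives in microsomes, especially for nicosulfuron, which cultures can miss while oxidizing bentazon. Microsomes can themselves miss pinoxaden activity, so label a pair inactive only when both assays are negative. Where they disagree, match doses and measure uptake.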